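In Cas9 knock-in in plants, the benefit of a promoter on the donor can depend on its placement. In infiltrated Nicotiana benthamiana leaves, U6 at the donor's left end gives no detectable gain, whereas U6 at the right end raises knock-in reporter signal about fourfold, even with a 2-kb insert. It is therefore unsafe to conclude from one failed placement that the promoter does not help.

Compare both placements side by side, which costs one extra construct:

1. Build promoterless, left-U6 and right-U6 donors with 1-kb arms, an in-frame, intron-containing GUS reporter and two flanking guide sites for donor release. As a starting layout, face left U6 forward and right U6 in reverse. Make synonymous changes at guide sites within the arms.
2. Clone each donor into the same Cas9 and guide vector.
3. Resuspend Agrobacterium to OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone, pH 5.6. Incubate for 3 hours at room temperature, then infiltrate four- to six-week-old plants.
4. After two days, pool three leaves per plant, measure GUS and normalize to the promoterless donor. Run three independent experiments.
5. Regenerate plants with the best donor and sequence both junctions.

Why only the right end works is unknown. Transcription reading back through the donor may open the duplex, or the extra sequence may protect that arm, in which case the better end could vary. Testing both ends works under either explanation.

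At a new locus, also run each donor without nuclease, since unintegrated donor might contribute signal. Advance the placement that most raises nuclease-dependent signal, and try the Cas9 variant vCas9 or donor tethering if neither does.

Right-end donors give stable knock-ins in N. benthamiana and rice. For the best yield, fuse integration-defective piggyBac (R372A/K375A/D450N) to the C-terminus of vCas9, and flank the reverse-U6 donor with piggyBac terminal repeats so the fusion tethers it. Expect roughly one knock-in per ten regenerated plants. With ordinary Cas9, a promoterless donor can leave you with no stable lines in either species, though that rests on small counts. It does yield lines with vCas9.

The left-versus-right difference is established only in transient assays at NbPGK. For other loci, species, delivery methods or larger inserts, treat the right end as the leading candidate and keep both in the comparison. Other promoter classes are untested, so moving U6 is the first thing to try.

By default, test U6 at both ends and advance the better donor before changing promoter class or dropping the promoter.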